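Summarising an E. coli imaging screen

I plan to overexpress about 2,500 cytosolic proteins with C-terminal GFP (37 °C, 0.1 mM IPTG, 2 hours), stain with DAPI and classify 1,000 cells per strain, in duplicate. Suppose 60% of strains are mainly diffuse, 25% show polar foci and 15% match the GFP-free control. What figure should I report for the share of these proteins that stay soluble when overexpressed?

Diffuse fluorescence is reasonable evidence of a soluble fusion, while polar foci under overexpression usually indicate inclusion bodies. The dark strains need the most thought. A C-terminal GFP often fails to fold when its partner aggregates first, and poor expression or degradation also leaves cells dark. A soluble fusion accumulating for two hours should be easy to see, so none of these possibilities counts as successful soluble overexpression. Counting dark strains as soluble would inflate the figure to 75%, and dropping them would inflate it to 71%.

Report about 60%, or roughly 1,500 proteins, as mainly soluble by GFP imaging under these conditions, listing the 25% with foci and 15% undetected separately.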